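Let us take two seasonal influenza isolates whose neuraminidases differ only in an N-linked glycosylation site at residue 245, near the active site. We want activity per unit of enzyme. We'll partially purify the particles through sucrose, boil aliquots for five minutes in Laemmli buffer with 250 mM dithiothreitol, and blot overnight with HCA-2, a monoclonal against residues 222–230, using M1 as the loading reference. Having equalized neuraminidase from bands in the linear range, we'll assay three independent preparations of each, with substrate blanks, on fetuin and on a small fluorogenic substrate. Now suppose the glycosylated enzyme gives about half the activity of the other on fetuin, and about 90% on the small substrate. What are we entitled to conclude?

My first question is whether equal bands really mean equal enzyme. Residue 245 lies near the 222–230 epitope in the folded protein, so a glycan there might hinder HCA-2 and make me underestimate the glycosylated neuraminidase. But boiling in SDS with 250 mM dithiothreitol unfolds the protein and breaks its disulfides. The antibody then sees an unchanged linear sequence at least fifteen residues from the glycan, and has all night to bind. I would expect little masking.

I can also ask what masking would do to the numbers. I would add too much glycosylated enzyme, inflating its activity on both substrates by the same factor, so it could not create a deficit specific to fetuin. The ratio of the two results, 0.5 divided by 0.9, or about 0.55, is independent of the normalization. For the true small-substrate activity to be halved as well, the blot would have to miss nearly half the protein, which seems unlikely after denaturation.

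My other thought is that these are whole particles, and haemagglutinin can influence cleavage by holding them on fetuin. If the isolates differ appreciably in receptor binding, that could contribute. However, nothing given suggests a difference large enough to halve the rate, whereas a bulky glycan beside the active site predicts this pattern directly. Matched haemagglutinins or purified neuraminidases would make the attribution firmer, but I would not discard the simple explanation meanwhile.

I conclude that, per unit of neuraminidase, the glycosylated form is about half as active on fetuin while retaining nearly full activity on the small substrate. The likeliest explanation is that the 245 glycan restricts access of bulky glycoprotein substrates and leaves the catalytic machinery largely intact. I would not make much of the 10% difference, which is within ordinary blot precision, or infer reduced viral fitness from these assays alone.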